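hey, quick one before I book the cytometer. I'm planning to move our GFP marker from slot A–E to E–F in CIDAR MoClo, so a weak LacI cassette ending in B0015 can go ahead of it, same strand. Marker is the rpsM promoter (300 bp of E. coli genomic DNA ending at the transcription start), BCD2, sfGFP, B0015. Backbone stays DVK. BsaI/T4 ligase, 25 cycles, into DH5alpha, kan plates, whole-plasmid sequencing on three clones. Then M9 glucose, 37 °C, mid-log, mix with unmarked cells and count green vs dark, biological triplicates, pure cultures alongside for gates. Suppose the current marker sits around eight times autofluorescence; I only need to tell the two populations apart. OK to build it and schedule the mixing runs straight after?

Imagine we are an RNA polymerase arriving at the rebuilt plasmid. If we start at the weak LacI cassette, we meet B0015 and almost always stop. Any leak runs in the same direction as GFP and adds a little signal. The more interesting possibility is that the old marker depended on transcription from the backbone, which the new terminator would block. However, rpsM heads its operon and has its own promoter, and 300 bases ending at the start site should contain it. We can therefore initiate there in either slot.

Now consider the message. BCD2 supplies translation initiation and buffers it against upstream sequence changes. The natural rpsM leader, where ribosomal protein feedback acts, lies beyond the cloned fragment. LacI has no intended operator in this marker, and weak expression should add little burden. The two B0015 copies could recombine, but DH5alpha is recA deficient, and whole-plasmid sequencing would reveal a deletion or an incorrect junction.

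Then we follow the cell to the cytometer. A ribosomal protein promoter tracks growth, but we are sampling at mid-log in the same medium used for the gating controls. Transcription may slow while the tube waits, yet sfGFP is stable and matures quickly, so a green cell stays green. A short wait also gives the two populations little time to change their ratio.

Finally, we have some room for a change in brightness. At eight times autofluorescence, even a rough twofold drop would leave us at four times background, which is usually separable for reasonably tight populations. The pure cultures will show any overlap or dark tail directly. A modest shift would matter for measuring expression, but we only need to classify cells.

I would build it and schedule the mixing runs as planned. I am fairly confident that the risk of losing separation is low, because the marker carries its own promoter and your existing controls would reveal a surprise.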